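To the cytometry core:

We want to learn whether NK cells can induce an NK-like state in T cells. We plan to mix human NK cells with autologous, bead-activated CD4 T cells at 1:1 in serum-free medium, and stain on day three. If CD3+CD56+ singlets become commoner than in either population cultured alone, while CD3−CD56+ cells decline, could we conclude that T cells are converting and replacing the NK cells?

Not from those stains. You would be inferring ancestry from proteins on cells that have long been touching, and a cell can display what a neighbour made. In zebrafish, wounded muscle fibres can turn red after their red precursors are killed, probably by absorbing released protein, and so mimic repair by those precursors. Your double-positive cells could likewise be NK cells bearing T-cell protein. That alone would produce both the apparent conversion and the apparent decline.

In these cultures, roughly 6–40% of NK cells acquire CD3 through contact. They also stain dimly for CD4, so that marker won't establish T origin. Label the NK cells with CFSE before mixing, and include NKp46 and CD16. Disperse conjugates with EDTA and gate live singlets. Allowing for dye dilution, count labelled cells with NK markers as NK cells even when CD3 is dim. Consider only dye-negative cells with full T-cell CD3 brightness as candidates for conversion.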